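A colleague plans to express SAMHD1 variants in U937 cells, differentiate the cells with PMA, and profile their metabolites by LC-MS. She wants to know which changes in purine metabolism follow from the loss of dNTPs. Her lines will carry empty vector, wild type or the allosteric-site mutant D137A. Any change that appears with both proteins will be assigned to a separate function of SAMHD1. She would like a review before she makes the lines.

A metabolite change can appear with both proteins because it has nothing to do with dNTPs, or because both proteins lower them. This plan cannot tell the two apart. Although D137A is described as defective when purified, overexpressing it in cycling, SAMHD1-knockdown 293T cells brings dNTPs partway down toward wild-type levels. The catalytic mutant D207N leaves them unchanged there. Labs have had differing results with D137A, and differentiated U937 cells need their own test.

She should add a D207N line and quantify dATP in all four lines across three independent differentiations, blotting each sample for SAMHD1. The comparison is readable only if wild type depletes dATP and D207N resembles the vector line. A fall with D137A would mean that shared metabolite changes could still follow from depletion. No fall, with protein as abundant as wild type, would let her regard it as nondepleting in these cells.

I recommend making all four lines and basing the metabolite assignments on wild type versus D207N.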